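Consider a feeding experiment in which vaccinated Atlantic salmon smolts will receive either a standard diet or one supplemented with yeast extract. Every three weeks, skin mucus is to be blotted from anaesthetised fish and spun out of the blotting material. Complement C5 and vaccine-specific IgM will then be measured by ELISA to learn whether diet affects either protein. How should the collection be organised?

Choose the absorbent separately for each protein. In salmon mucus, medical wipes lower C5 readings without detectable IgM loss, gauze lowers IgM without clear C5 loss, and cotton lowers both, probably by retaining protein.

Split several scraped samples, spin equal portions with each material and with none, and assay both targets. Percentage recovery is 100 × concentration with absorbent / concentration without. Use one material only if both recoveries are high and consistent. Otherwise, start with wipes for IgM and gauze for C5, checking gauze against wipes on the same fish before adopting it.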